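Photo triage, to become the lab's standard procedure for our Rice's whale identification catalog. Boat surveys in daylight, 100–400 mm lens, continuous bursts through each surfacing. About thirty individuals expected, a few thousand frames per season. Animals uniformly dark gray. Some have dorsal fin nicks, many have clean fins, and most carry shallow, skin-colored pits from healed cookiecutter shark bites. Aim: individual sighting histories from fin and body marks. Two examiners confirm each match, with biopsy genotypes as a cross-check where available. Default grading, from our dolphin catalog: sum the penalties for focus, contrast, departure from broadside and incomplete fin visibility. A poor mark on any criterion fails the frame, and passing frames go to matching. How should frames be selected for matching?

Your dolphin grading is built to find readable fin outlines, so it should serve for whales with nicks. Many of your animals have clean fins, though, and their identities will rest largely on the healed bites. What matters is what each criterion does to those marks.

Focus is safe to keep, since blur erases small pits as well as nicks. Requiring a complete fin is more costly, because frames early or late in a surfacing may show a well-marked flank while the fin is submerged.

Contrast is less obvious. A shallow pit that matches the surrounding skin is visible mainly through shading or a break in the reflection from the wet surface. A backlit fin can have excellent contrast while the flank shows nothing, and even frontal lighting can flatten the pits away. Glancing light or sheen, which a grader might penalize, may reveal them best. The broadside rule adds to this: by restricting the viewing angle, it also restricts which reflections you see, so a somewhat oblique frame may show pits missing from its squarely aligned neighbor.

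Since one poor mark fails a frame, you risk discarding the only identifying views of clean-finned whales. Their histories would then have gaps or split into several apparent individuals, which matters greatly among about thirty animals. Two examiners cannot recover evidence they never receive, and genotypes help only for biopsied encounters. Looser selection could admit ambiguous images, but those do reach your examiners and can be rejected. Workload is no strong objection either, since 3,000 frames at ten seconds each take about eight hours.

I would therefore replace the automatic failure rule with selection by readable marks. Review each burst as a sequence, keeping the best fin frame under the dolphin criteria plus the sharp frames that best show the body marks, whatever their contrast, angle or fin scores. Send these to matching as one set, labeled by side. Treat a missing pit as evidence against a match only when that patch of skin is visible and lit well enough to show it.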